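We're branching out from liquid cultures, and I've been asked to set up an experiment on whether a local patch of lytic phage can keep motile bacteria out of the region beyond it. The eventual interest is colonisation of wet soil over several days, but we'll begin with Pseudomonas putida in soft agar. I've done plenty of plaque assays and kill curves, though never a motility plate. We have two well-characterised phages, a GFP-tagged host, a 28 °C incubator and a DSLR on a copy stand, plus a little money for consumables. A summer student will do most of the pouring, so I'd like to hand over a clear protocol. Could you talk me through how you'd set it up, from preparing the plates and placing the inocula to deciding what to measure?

I'd use 24 cm square dishes, since small plates can exaggerate exclusion. A widening clear wedge may close again as unconsumed attractant draws its flanks inward, leaving a narrow infection travelling with the front. You'll need to check this for P. putida.

Pour 200 mL of LB with 0.3% agar at 50 °C, and leave covered for two hours. Stab in 2 µL of culture at OD600 0.5 near a corner. Spot 5 µL of phage 15 mm along the diagonal at 10⁵, 10⁷ or 10⁹ PFU/mL, with buffer controls. Run triplicates for each phage on three days. Incubate at 28 °C in a humid box, never inverted.

Pilot without phage to find the timing, then photograph hourly against black with side lighting until the front crosses, and daily for five days. Measure gap width at the front, arrival delay and colonised area beyond the patch. Streak from there to check for survivors, GFP and resistance.

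If bacteria simply swim around, use a full-width phage stripe to test crossing.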